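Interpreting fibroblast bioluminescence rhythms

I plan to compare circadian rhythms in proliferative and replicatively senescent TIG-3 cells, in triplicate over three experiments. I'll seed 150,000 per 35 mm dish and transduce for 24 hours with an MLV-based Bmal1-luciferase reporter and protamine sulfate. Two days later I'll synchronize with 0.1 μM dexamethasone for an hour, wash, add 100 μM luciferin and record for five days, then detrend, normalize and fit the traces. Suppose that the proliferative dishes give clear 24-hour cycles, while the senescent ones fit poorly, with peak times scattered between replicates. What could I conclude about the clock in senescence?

Let's start with what has to happen before a dish can glow. We give both cultures the same cell number, virus and exposure, hoping that delivery cancels out of the comparison. But MLV needs the nuclear envelope to break down at mitosis before it can integrate, and senescent cells have stopped dividing. Protamine helps the virus attach, but cannot get it into the nucleus.

How unequal will delivery be? Many proliferative cells will divide during the transduction window, whereas almost none of the senescent ones will, so we should expect a severe loss of signal. Any light from the senescent dishes will come mainly from the few cells still cycling, which are the wrong cells for our question.

We might worry that reporter dose itself alters the oscillation, but a promoter reporter should disturb the clock little at ordinary copy numbers. The trouble is having almost no reporter. Detrending and normalizing then stretch near-background counts to full scale, giving poor fits and scattered peaks even if every cell keeps perfect time.

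So we could conclude nothing about the senescent clock, because failed transduction predicts this very result. We should compare raw counts with untransduced dishes and measure integrated vector copies. Then we can repeat with a lentiviral reporter, which transduces nondividing cells, or establish the reporter in young cells and passage them to senescence, checking that expression persists. A qPCR time course of endogenous BMAL1 and PER2 would test the clock without any vector.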